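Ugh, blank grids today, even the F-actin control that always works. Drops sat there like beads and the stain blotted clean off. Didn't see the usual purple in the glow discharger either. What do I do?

Your glow discharger almost certainly didn't strike, so the carbon stayed hydrophobic and neither protein nor stain stuck. Your samples are probably fine.

Run an empty cycle with the room lights dimmed and watch the pressure and current. Typical settings are about 0.3 to 0.4 mbar in air, 15 to 25 mA and 30 to 60 seconds, with negative polarity. If it won't pump down, clean and reseat the chamber seal, check that the vent is closed, and check the pump and hose. If the pressure goes too low, open the bleed valve slightly, since a plasma needs some gas. If the pressure is right but there is no current, check for changed settings or an unengaged lid interlock, then call whoever maintains it. Leave the high-voltage side to them.

Once the purple is back, treat one fresh grid carbon side up and put 3 µL of water on it, which should spread readily. Then make an F-actin grid and check it before committing your real samples. Use treated grids within about half an hour.

If it can't be fixed today, borrow another unit or use a plasma cleaner for a few seconds at low power, testing a spare grid first because oxygen plasma eats thin carbon. Many carbon coaters also have a glow mode. Failing that, float grids on 1% Alcian blue for a few minutes and rinse well with water. This makes the carbon wettable but positively charged, so run the actin control again.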